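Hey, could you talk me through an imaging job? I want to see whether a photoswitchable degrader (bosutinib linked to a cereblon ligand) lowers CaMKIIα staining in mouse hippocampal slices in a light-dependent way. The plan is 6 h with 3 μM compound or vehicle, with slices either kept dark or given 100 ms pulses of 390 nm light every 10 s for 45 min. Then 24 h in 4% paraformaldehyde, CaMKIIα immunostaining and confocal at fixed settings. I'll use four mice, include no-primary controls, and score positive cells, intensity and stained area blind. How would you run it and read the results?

Besides switching the compound, violet light could injure tissue, but 270 pulses total only 27 seconds, and illuminated vehicle slices test for this. Bosutinib inhibits several kinases, although that activity should largely be shared by the dark compound group. Toxicity specific to the activated form would escape both controls, but it would need to cause substantial cell or general protein loss within six hours. That is unlikely at 3 μM, and a MAP2 or NeuN counterstain with DAPI would reveal it.

Paraformaldehyde for 24 hours can mask epitopes and add autofluorescence, but it acts on all groups alike and should not create a difference requiring both compound and light. Both 390 nm light and antibodies reach superficial tissue best, so imaging there suits the experiment, provided that the illuminated face is known.

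The design should answer the question as planned. Slices from each mouse should be spread across all four conditions with matched solvent, handled under red light until fixed, marked for orientation and stained together. Stacks should be taken from the lit face at matched depths in the same region, such as CA1, just beneath the cut debris and without saturation. Background-subtracted intensity is the best primary measure, since positive-cell counts and area depend on a threshold. For each mouse, the compound-to-vehicle ratio in light is compared with that in darkness. A lower ratio in light with preserved counterstain shows light-dependent loss of CaMKIIα staining at that depth, probably fading deeper down. Rescue by MLN4924 or a proteasome inhibitor would support degradation as the mechanism.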